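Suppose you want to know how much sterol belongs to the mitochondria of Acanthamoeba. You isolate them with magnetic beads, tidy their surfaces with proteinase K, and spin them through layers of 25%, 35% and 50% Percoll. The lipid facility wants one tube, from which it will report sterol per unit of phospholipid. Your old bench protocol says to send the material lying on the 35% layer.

Each band forms where particles meet a liquid too dense to sink through, and a particle includes everything stuck to it. An isolated mitochondrion probably wears scraps of other organelles like a life jacket. Cut the protein straps and it sinks further, with both of its own membranes intact. So expect your digested mitochondria on top of the 50% layer, one step below their old position. Whether the beads came off makes no difference to that.

Now think about your sterol ratio. Follow the old protocol and you may send mostly foreign membrane. The facility will measure it beautifully, and you will assign its sterol to the wrong organelle.

Instead, run an undigested portion alongside. Draw off each interface with a needle through the tube wall, so that you avoid dragging the lower sample through lighter lipids. Assay mitochondrial and contaminant markers, check integrity by electron microscopy, and only then choose your tube. The life jacket is an untested explanation, and the shift is known from a single strain, so let your own pair of gradients settle it.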